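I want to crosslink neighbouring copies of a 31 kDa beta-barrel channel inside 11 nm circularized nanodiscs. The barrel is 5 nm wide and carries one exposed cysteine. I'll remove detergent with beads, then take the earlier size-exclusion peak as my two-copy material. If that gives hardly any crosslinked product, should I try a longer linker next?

Every step after the column assumes that a peak's location tells you what is in it. That fails whenever an addition doesn't produce the shift you anticipate. Certain lanthanide complexes gain an electron with almost no movement of their X-ray absorption peak, so chemists can have the desired product and mistake it for the oxidized form.

Your addition is the second barrel, and you too may make the right thing without recognising it. The belt cannot lengthen, so that barrel's 31 kDa probably comes at the cost of about 45 kDa of lipid. You could end up testing linkers on solitary channels and concluding that they never touch.

Try the later peak first. With this channel and scaffold, that is where pairs elute, so late that they overlap singles made with a 9 nm scaffold. Keep both pools, estimate copies as twice the channel-to-scaffold molar ratio on a calibrated gel, and confirm by cryo-EM class averages. Then repeat your original crosslinking on the verified pairs.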